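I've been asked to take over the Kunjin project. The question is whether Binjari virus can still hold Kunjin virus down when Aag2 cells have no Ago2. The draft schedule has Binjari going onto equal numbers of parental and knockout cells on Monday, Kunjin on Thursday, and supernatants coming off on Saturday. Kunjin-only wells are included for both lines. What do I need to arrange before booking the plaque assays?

First I need a viability pilot with Binjari alone. I'll set up infected and uninfected triplicates of each line, with plates for microscopy and MTT on both Thursday and Saturday, and score each line against its own uninfected wells.

The timing is the problem. About four days of Binjari takes this knockout below half its normal viability, so Kunjin would be trying to grow in badly injured cells. The parent loses only about a quarter. Counting cells on Monday won't fix that, and the Kunjin-only wells could agree perfectly. Injury probably accounts for some of the suppression, though competition for resources might contribute too. A low titre therefore wouldn't entitle me to call Ago2 unnecessary.

If the knockout fares clearly worse, or both lines do badly, I'll know the comparison is confounded without knowing what stops Kunjin. If both hold up, I still need healthy doubly infected wells and similar Binjari loads inside the cells. Unless all of that holds, I'll measure exclusion in parental Aag2 cleared of resident viruses and write up Ago2 as an open question.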